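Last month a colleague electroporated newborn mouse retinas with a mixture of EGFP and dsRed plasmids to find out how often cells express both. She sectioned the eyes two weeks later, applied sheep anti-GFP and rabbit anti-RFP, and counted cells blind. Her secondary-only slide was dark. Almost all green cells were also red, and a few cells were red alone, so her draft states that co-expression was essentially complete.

Red signal in these sections comes from native dsRed plus whatever the anti-RFP has bound. With some rabbit antibodies, that includes EGFP. A cell expressing only the green plasmid then shows both colors, while one expressing only dsRed looks as it should. Her images fit this explanation as well as they fit co-expression.

The dark slide cannot decide the matter, because it lacked the antibody in question. Blind counting cannot correct a staining error either.

I would ask for retina electroporated with EGFP alone, exposed to all the antibodies and imaged identically. If cells as bright as hers remain red-negative, her conclusion is supported. If they show red that depends on including anti-RFP, she needs a different antibody, thresholds from both single-reporter controls, and a recount. Meanwhile, she can look for native dsRed in leftover sections without anti-RFP, bearing in mind that faint cells may be lost.

Her antibody may be specific, and the strength of this effect in tissue is not established. Until she checks, however, the draft can claim only overlapping staining.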